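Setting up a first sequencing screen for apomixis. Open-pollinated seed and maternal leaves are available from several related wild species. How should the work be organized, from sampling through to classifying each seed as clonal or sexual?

I'd sequence each mother deeply, skim individual embryos, and ask whether each embryo has gained alleles or lost maternal ones. Pilot two or three families before scaling up.

- Sample five to ten well-spaced mothers per species and about 20 seeds each, collecting plenty of spares. Twenty gives roughly an 88% chance of catching a pathway occurring at 10%. Take fruit and leaves from the same tagged stem, dry the leaves in silica, and keep vouchers.

- Measure maternal ploidy by flow cytometry and screen some spare seeds. In most species, an endosperm to embryo ratio of 1.5 indicates sex, while 2 or more suggests gametophytic apomixis. Adventitious embryony can look sexual.

- Dissect embryos free of seed coat and endosperm, since the latter can carry paternal alleles even in apomicts. Seedlings are easier for tiny seeds, but germination can bias the proportions.

- Randomize families across plates, with blanks and duplicates. Include one to three separate leaf extractions from every mother, with the same kit, input and depth as her embryos, as clonal controls, plus known clonal and sexual progeny if available.

- Aim for 30 to 40X for mothers and 3 to 5X for embryos. For large genomes or no usable reference, choose ddRAD or target capture at 20X or more per locus, and deeper in polyploids.

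Filter out repeats and sites with abnormal depth, then compare every embryo with every mother to catch swaps. Using read counts or genotype likelihoods, score nonmaternal alleles at confidently homozygous maternal sites to detect outcrossing. Then test retention of maternal heterozygosity, because selfed embryos pass the first test. A selfed diploid loses about half, but polyploids lose much less and may need deeper sequencing.

Call an embryo clonal when it matches the clonal controls on both measures, outcrossed when it has excess foreign alleles, and selfed or automictic when it only loses heterozygosity. Plot each family's scores with its maternal controls before sharing cutoffs, even within a species and ploidy, because some genotypes mismatch their own DNA enough at low coverage to make clones look outcrossed. Give a mother her own cutoffs if her controls score low, allow for real clones scoring slightly below leaf controls, and resequence borderline cases. Report rates per mother with confidence intervals.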